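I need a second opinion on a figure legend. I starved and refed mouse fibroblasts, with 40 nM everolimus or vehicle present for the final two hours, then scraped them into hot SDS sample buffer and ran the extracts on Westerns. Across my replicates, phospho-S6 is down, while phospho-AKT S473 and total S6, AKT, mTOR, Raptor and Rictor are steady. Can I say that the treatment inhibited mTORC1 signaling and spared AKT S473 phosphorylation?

Yes, that reading fits your experiment. Brief everolimus treatment needs extra care when Rictor is measured in an mTOR immunoprecipitate, because its recovery can fall even with phospho-AKT preserved. You loaded whole-cell SDS extracts, so none of your bands depends on a complex surviving extraction. Your Rictor band reports abundance, and your claim concerns phosphorylation.

Go ahead with the usual analysis. Confirm that the exposures are in the linear range and check loading with a total protein stain. Divide phospho-S6 by total S6 and phospho-AKT by total AKT. Then divide each drug ratio by the refed vehicle ratio from the same experiment. Plot the individual biological replicates with a confidence interval, so that readers can see how large an AKT change your data would allow.

The legend can say that two hours of everolimus reduced S6 phosphorylation without detectably changing AKT S473 phosphorylation, consistent with selective acute inhibition of mTORC1 signaling. Give the dose and feeding schedule. You need no further experiment for that statement.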